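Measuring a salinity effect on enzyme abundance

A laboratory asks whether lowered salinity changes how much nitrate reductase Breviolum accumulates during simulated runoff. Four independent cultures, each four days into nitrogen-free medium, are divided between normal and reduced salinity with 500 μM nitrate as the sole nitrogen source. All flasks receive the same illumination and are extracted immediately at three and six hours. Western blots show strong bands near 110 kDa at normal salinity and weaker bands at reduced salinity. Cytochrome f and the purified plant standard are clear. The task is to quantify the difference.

Before interpreting a weak nitrate reductase band, check the nitrogen history of the cells. Symbiodiniaceae growing steadily on abundant nitrate can give little signal even when healthy, leaving nothing dependable to compare. Here, depleted cells received nitrate in the light and were sampled within hours, and the controls responded strongly. The ordinary densitometric comparison is therefore appropriate.

1. Choose an unsaturated exposure. Use a dilution series of a strong extract to verify that both proteins fall within the linear range.
2. Measure the nitrate reductase band near 110 kDa and the cytochrome f band near 32 kDa in every lane, using consistent boxes. Subtract local background from each.
3. Check against a total protein stain that salinity has not itself shifted cytochrome f. If it has, normalise to total protein instead.
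4. Calculate relative abundance as the corrected nitrate reductase signal divided by the corrected loading signal.
5. For each parent culture and sampling time, divide abundance at reduced salinity by abundance at normal salinity. Paired samples should come from the same membrane.
6. Take the logarithms of these ratios, calculate their mean and confidence interval at each time, and convert back to fold changes. The four parent cultures are the replicates, and repeated lanes do not increase that number.
7. Report both times, together with the depletion period, nitrate concentration and irradiance. If the antibody is new to this strain, confirm the band by peptide competition or mass spectrometry.

A ratio reliably below one can be read at face value: cells at reduced salinity held less nitrate reductase at that time after the nitrate addition. No further conditioning of the cultures is needed. The conclusion concerns protein abundance, since antibodies also detect inactive enzyme. A claim that lowered salinity slows nitrate assimilation would need activity or isotope measurements as well.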